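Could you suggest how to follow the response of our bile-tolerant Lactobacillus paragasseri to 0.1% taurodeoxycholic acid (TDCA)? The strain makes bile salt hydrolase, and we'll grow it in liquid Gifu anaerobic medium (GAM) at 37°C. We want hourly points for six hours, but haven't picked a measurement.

A time course in supplemented broth needs the broth to stay liquid, or the samples stop representing the culture. There is a reported exception close to your plan: GAM with 0.1% glycodeoxycholic acid can gradually solidify, for unknown reasons, so that salt is used at 0.05%.

Yours, however, is the taurine conjugate. Despite the shared deoxycholate core, TDCA is usable at 0.1% in GAM, as are glycocholic and taurocholic acids. Making the hydrolase doesn't in itself rule out broth readings.

Ordinary turbidity measurements will do. Keep TDCA at 0.1%, inoculate a bile-free control alongside, and read OD600 hourly. Subtract the blanks, divide treated by control, and multiply by 100, reporting the result as relative turbidity.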